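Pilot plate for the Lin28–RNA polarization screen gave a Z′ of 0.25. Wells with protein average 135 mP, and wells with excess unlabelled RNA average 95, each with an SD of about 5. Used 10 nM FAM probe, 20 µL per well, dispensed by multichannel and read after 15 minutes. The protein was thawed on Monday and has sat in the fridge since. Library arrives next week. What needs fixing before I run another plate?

Your main problem is the 40 mP window. With your SDs, 60 mP gives a Z′ of 0.5.

1. Too little active protein is likeliest. Titrate fresh and Monday's Lin28 side by side. If fresh binds tighter, switch to single-use aliquots. Screen at 70 to 80% probe bound, with reducing agent and no EDTA, which strips zinc.
2. Competition may be incomplete. If probe alone reads well below 95 mP, add more competitor, before the protein. Reread at 30 and 60 minutes to check equilibration.
3. Noise could be lower. Add 0.01% Tween-20, spin the plate, and try 20 nM probe if intensity is under ten times background.

If saturating fresh protein still gives a small window, shorten the probe or move the FAM, ordering now. Repeat the pilot at your screening DMSO concentration.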